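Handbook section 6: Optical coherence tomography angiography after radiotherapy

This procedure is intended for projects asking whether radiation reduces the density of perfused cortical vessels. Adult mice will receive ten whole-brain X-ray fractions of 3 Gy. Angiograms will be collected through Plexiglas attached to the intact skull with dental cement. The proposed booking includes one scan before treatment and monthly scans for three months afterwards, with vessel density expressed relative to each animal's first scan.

A pretreatment scan puts the window in the beam for all ten fractions. Such exposure can reduce its optical quality, although this has not been demonstrated systematically and the cause is unknown. Vessels that become harder to see could be counted as lost. Subtracting the sham change would leave that error in place, because sham windows are never exposed.

1. Decide whether you need each animal's baseline, or scans during or just after treatment. If not, go to step 6, since a group comparison can answer the density question without exposing any windows.
2. If you do, fit a few age-matched pilot mice with windows. Record visible clarity, reflectance and surface vessel sharpness under fixed lighting and camera settings, so that adjustments cannot conceal deterioration.
3. Give half the complete course and half sham treatment with identical anesthesia. This leaves radiation as the only difference.
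4. Repeat the measurements over the full three months. Windows can cloud with age, and the shams show how much of that to expect.
5. Act on the comparison. If both groups stay clear, keep the proposed booking. If they deteriorate equally, improve the preparation. If the irradiated group deteriorates more, continue below.
6. Randomize age-matched mice to radiation or sham treatment, and implant after the course ends. This keeps the plastic and cement out of the beam and permits scans at one, two and three months, though it has no proven advantage over other solutions.
7. Allow surgical recovery, plus a week of acclimation for awake scans. No optimal gap before surgery is known, so use the same gap in both groups to match animal and window ages.
8. Log the optical measures at every session, because the skull was still irradiated. Compare vessel densities once you have confirmed that treated windows are as clear as control windows.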